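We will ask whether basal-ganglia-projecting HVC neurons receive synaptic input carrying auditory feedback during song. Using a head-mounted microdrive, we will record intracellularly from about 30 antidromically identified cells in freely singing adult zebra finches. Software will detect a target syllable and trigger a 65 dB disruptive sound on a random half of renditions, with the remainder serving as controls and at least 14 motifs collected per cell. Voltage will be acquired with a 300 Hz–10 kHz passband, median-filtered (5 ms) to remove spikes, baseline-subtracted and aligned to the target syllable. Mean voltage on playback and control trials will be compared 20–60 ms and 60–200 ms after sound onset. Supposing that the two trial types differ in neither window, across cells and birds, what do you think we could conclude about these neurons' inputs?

Any feedback input would begin as synaptic current, which the membrane smooths into a voltage change lasting tens of milliseconds or longer. An intracellular electrode can capture this. Movement and song-related variability could hide very small responses with about seven trials per condition, but aligned averaging across 30 cells should reveal consistent shifts of roughly a millivolt.

The signal next meets the 300 Hz high-pass edge, where almost all of it is left behind. Synaptic potentials lie mostly below about 50 Hz. Even a first-order filter reduces a 10 Hz component roughly thirtyfold and removes a sustained shift within a few milliseconds. What survives is mainly spikes and fast noise, which the 5 ms median filter then suppresses. Averaging over 40 or 140 ms leaves essentially zero on both trial types, whether or not a response occurred.

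The null would therefore say nothing about these neurons' synaptic inputs, and the discarded signal could not be reliably recovered. Voltage should be acquired DC-coupled to 10 kHz, with spikes removed afterwards. Small injected current pulses and the cells' normal song-locked subthreshold fluctuations should be shown to survive the whole analysis. Only then would a null argue against input signalling this perturbation, within a stated detection limit.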